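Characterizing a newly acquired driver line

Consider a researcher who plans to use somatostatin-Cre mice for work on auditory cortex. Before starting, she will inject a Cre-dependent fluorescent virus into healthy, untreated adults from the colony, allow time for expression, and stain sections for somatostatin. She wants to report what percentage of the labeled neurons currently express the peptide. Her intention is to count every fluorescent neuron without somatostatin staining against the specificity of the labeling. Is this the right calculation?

It is. Marker-negative cells need different handling when an experimental treatment lowers the marker without killing the cells. After prenatal valproate or poly(I:C), for example, neonatal mouse prefrontal cortex has extra neurons that lack parvalbumin or cholecystokinin but contain Cre driven by the corresponding gene. In an experiment of that kind, one stains treated and control animals for Cre at injection age and, if it holds, keeps the labeled, marker-negative cells for comparison.

These mice receive no such treatment, and agreement with current marker expression is itself the quantity being measured. A labeled neuron without detectable somatostatin counts against that agreement, whatever its history. The standard procedure therefore applies.

First, inject several mice with the dose and coordinates intended for later experiments, and allow the same expression time. Inject Cre-negative littermates in parallel to measure expression that does not depend on Cre.

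Second, stain with a validated somatostatin antibody. Include sections without primary antibody, and check that staining penetrates the full depth to be counted. Fix the thresholds for both channels before scoring.

Third, sample sections at regular intervals across the injection site. Mark every fluorescent cell body within auditory cortex while the somatostatin channel is hidden, and only then score each for the peptide.

Fourth, calculate specificity for each mouse as 100 times the number of labeled, somatostatin-positive neurons, divided by the number of all labeled neurons. Summarize across mice, treating the animal as the unit of replication.

Finally, report the labeling in Cre-negative littermates alongside this percentage. It helps a reader judge how much of any mismatch comes from the vector, but it does not change how a cell is scored.

The researcher should go ahead as planned and count each labeled, somatostatin-negative neuron against specificity.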